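What does a negative result actually cover? I've been reading about a protein variant that survives heating normally in plain buffer, but is less stable than its parent in concentrated polymer. Crowding, like that inside cells, probably brings out a tendency to associate or misfold.

Then there are fungal proteins that dampen a plant's defensive cell death. Tested with just the immune receptor, they appear useless, because nothing is dying. The trigger has to be there too. Each negative comes from stripping away part of the real setting.

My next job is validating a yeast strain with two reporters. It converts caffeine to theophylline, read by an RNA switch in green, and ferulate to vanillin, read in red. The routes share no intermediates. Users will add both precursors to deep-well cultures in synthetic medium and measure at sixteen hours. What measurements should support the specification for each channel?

I'm tempted to certify each input separately, although they will always be used together. That would miss any influence that needs the other response switched on. For the green channel, caffeine is my equivalent of the crowder or trigger, and ferulate the apparent bystander. If ferulate changes caffeine uptake or reporter expression, users could read the shift as altered enzyme performance. I can't predict its sign, or whether it occurs in yeast.

I do know that a compound can amplify a sensor whose ligand it cannot form. Quinate does nothing to the muconate channel of Corynebacterium glutamicum ΔcatB until benzoate is present, when 0.1 mM suffices to lift it. Removing qsuB, which channels quinate towards protocatechuate, ends that.

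So I'll find unsaturated doses, then read both colours by cytometry with no precursor, caffeine, ferulate and both, in independent cultures. Each precursor should add the same signal with or without the other. If it doesn't, I'll titrate the partner downward, specify mixed-feed calibrations and check the products by LC-MS.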